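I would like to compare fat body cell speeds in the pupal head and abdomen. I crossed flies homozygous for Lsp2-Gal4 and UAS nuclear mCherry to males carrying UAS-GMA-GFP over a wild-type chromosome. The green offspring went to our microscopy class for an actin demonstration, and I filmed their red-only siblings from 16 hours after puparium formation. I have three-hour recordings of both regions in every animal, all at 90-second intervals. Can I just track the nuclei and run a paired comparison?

Yes, that analysis suits your movies. GMA-GFP can alter the speed of fat body cells that express it, even when their actin looks normal, which is why LifeAct-GFP is preferable when one animal must provide both actin images and speeds. Your red-only pupae inherited the wild-type chromosome, so the reporter is absent from the cells you filmed.

Track the nuclei in Z projections and correct any mistaken links. Retain tracks spanning at least 90 minutes, assign each to its region, and divide the distance travelled along the path by the elapsed time. Calculate a head mean and an abdominal mean for every pupa.

Next, subtract the abdominal value from the head value within each animal. Report the average difference with its confidence interval, using a paired t test if the differences are reasonably normal. For orientation, your sampling should give approximately 3 µm/min in the head and 2.3 µm/min in the abdomen. State the frame interval alongside the speeds. The recordings you have are sufficient to go ahead.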